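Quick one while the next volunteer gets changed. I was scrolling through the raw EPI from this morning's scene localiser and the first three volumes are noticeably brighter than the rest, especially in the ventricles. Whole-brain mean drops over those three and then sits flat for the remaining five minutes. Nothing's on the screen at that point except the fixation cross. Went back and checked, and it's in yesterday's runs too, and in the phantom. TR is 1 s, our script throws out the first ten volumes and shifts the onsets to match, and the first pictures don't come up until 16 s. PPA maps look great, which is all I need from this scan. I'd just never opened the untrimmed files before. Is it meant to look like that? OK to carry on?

Yes, it's meant to look like that, and you're fine to carry on. You're seeing the magnetisation settle to its steady state. The first volume starts fully relaxed, and with a 1 s TR it doesn't recover completely between pulses, so the signal falls for a few volumes before levelling off. CSF has the longest T1, which is why the ventricles stand out, and the phantom follows the same physics.

Dropping ten volumes covers it comfortably, your onsets are already shifted to match, and the signal is flat long before the first pictures at 16 s. There's nothing to change for the next volunteer.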